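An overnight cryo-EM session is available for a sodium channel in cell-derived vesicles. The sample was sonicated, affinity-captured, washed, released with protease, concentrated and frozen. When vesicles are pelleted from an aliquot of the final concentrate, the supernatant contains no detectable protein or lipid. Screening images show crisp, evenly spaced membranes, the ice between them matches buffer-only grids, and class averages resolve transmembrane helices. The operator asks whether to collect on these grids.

1. When does a preparation of this kind need further purification?

Affinity eluates often carry residual proteins, protease and small fragments, which probably raise the background enough to hinder alignment. The normal precaution is to run a sizing column and freeze the void peak. Extensive washing alone would not justify leaving it out.

2. Is there any such background to remove here?

There is no sign of it. Small material would have stayed in the supernatant when the vesicles were pelleted, and none was detected. More decisively, the sample's own images already show what the column is meant to deliver: strong contrast, even distribution and particles that align well enough to reveal helices. Further handling would cost sample for little expected gain.

3. What should the operator do?

The operator should collect on the existing grids as planned. That means choosing squares with thin, intact ice, targeting holes with well-separated vesicles, and following motion correction, contrast transfer function fits and class averages as the movies arrive.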